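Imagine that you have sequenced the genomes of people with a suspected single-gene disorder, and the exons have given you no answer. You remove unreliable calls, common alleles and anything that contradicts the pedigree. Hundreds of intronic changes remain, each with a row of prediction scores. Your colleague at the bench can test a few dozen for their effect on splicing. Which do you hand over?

Keep your general predictors, but open a second route that has no SpliceAI requirement. A variant can wreck a branchpoint, where the splicing lariat forms, and still score modestly or even zero. Slide the threshold down as far as is useful, and you will still miss that zero.

First, ask where each variant sits. Use BPHunter, or maps of branchpoints 3–100 nucleotides upstream of acceptors. Take predicted sites as well as experimental ones, or you could lose about half of the real hits. With no map, look for the consensus 15–40 nucleotides upstream, remembering that this shortcut is unvalidated.

Second, keep substitutions and deletions that affect the branchpoint or the two bases before it, reading in the transcript's direction. Look at every base a deletion removes. In BPHunter, ask for at least 3 out of 10.

Third, rank them. Whole-motif deletions and changes at the branchpoint or minus two go on top. Favor an intron's only branchpoint, then the two nearest the acceptor where there are at most three. Prefer a full or relaxed consensus match, several supporting sources and little population variation. Nudge pyrimidine swaps at minus two down. Conservation is only a bonus, because working branchpoints can be poorly conserved.

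Fourth, separately flag every new acceptor dinucleotide between the branchpoint and the natural acceptor, even a feeble one. Your overlap search will not catch these.

Fifth, set aside assays for both groups, guided by segregation and phenotype. If you now sort everything by SpliceAI, you undo your work.

Look for exon skipping and for intron retention, which may run hundreds of bases or the whole intron. Many candidates will be negative, and missplicing does not itself prove disease. Sensitivity estimates are probably optimistic, so check that you recover published variants of both kinds. You still need other tools for insertions, pseudoexons, and distal or newly created branchpoints.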